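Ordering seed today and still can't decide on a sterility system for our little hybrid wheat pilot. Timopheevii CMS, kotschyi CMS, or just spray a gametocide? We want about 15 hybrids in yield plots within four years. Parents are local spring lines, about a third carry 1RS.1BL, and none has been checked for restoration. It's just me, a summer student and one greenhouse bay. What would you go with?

I'd use the gametocide, provided you can get a proper wheat product such as sintofen (Croisor 100) and legally use it in trials. It needs no conversion or restorers and works with or without 1RS.1BL, so you could have yield plots by year three. Order your parents today and ring the supplier too, because access is the likeliest obstacle.

Use year one to record flowering dates and anther extrusion, and to try your likely females at two or three rates around the supplier's recommendation. Timing is tight and varies with genotype, so split stems to measure the developing ear. In year two, cross five females with three males in the field, with one isolated or screened block per male. Choose males that are slightly taller, shed freely and flower two or three days after the females, and sow them on two dates. That leaves years three and four for trials and remaking failures.

Bag about ten treated heads per female strip before flowering, since selfed seed will quietly dilute your heterosis. Aim for bagged set below 5% of open set. Around 1 kg of seed per hybrid will sow three replicates of 6 square metre plots at three sites.

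Kotschyi CMS is my second choice, and attractive if this becomes a lasting programme. Your 1RS.1BL lines are likely maintainers and many of the others should restore, though often incompletely. Conversion takes four or five backcrosses, or about two years under long days, leaving little slack. Add a spring kotschyi sterile line and its maintainer to today's order as insurance. If the chemical falls through, start backcrossing and testcrossing the males immediately.

I'd skip timopheevii unless someone gives you adapted sterile lines and proven restorers, since you would otherwise have to breed both sides. Meanwhile, have your student make the 15 crosses by hand, which gives enough seed for an early look in hill plots.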